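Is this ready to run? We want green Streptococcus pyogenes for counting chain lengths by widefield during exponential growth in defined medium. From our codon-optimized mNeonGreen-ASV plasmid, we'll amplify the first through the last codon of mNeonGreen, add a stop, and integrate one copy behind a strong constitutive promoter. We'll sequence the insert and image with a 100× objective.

Borrowing from a construct built for rapid turnover makes me check what comes along with it. A signal for destruction lowers a protein's level even during steady synthesis. In S. pyogenes, ASV leaves single-copy mNeonGreen scarcely visible by widefield, which is why shutdown imaging is better done with the gentler LDD ending.

That dimming requires the tag to be on the protein, though, and your amplicon ends before the tag begins. You will be making untagged mNeonGreen, which is bright under these conditions. Its long life is no drawback when you only want to count cells. Build the strain as described and go ahead with the imaging.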